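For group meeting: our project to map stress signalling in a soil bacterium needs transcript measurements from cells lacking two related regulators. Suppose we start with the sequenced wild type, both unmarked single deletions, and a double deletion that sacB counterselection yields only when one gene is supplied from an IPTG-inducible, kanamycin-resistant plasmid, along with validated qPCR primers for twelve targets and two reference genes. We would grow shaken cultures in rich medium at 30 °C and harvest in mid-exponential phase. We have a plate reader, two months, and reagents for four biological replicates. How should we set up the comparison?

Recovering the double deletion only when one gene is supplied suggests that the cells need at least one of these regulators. The evidence is thin, though, because a mutant can be hard to recover on sucrose and still grow well once made. What observation would separate those possibilities? A cell that loses the plasmid and keeps growing would do so, and it would also be exactly the material we want. Simply withholding IPTG cannot settle it, since a leaky promoter might supply enough regulator to support growth and mask transcript changes.

We can spare a week to subculture the double without inducer or antibiotic and screen colonies for kanamycin sensitivity, alongside a single mutant carrying the same plasmid as a control for ease of loss. We'll sequence the double from before and after curing to verify the null and look for suppressors, since sister clones could all inherit one.

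Given a sound cured strain, we'll measure growth and all twelve targets beside plasmid-free wild type and singles, on four separate days in unsupplemented rich medium. Only if we cannot obtain one will we settle for depletion and label it accordingly.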